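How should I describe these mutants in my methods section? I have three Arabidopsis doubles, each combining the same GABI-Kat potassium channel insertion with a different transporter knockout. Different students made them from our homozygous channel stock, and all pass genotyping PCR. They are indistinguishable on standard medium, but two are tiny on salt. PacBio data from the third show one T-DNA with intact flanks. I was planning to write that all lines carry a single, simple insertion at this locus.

You can write that for the third line. The other two are "homozygous for the insertion, flanking structure undetermined".

Your students probably used different parent plants. Those could differ by a large duplication right beside the T-DNA and still give identical bands and normal growth on standard medium. Evidence is too thin to say how common this is, but it could produce your salt phenotype.

The main fix is to sequence the other two with long reads, using the seed generation you put on salt, and assemble each locus independently. Also plot depth relative to the genome median for several hundred kilobases in both directions, since reads can look normal inside a long duplication. Baseline is about 1, rising to 1.5 if a duplication is heterozygous and 2 if homozygous.

If you see one, design a breakpoint PCR from the split reads, screen individuals from the doubles and parent stock, and test cosegregation with salt sensitivity. Meanwhile, sow the parent stock on salt and look for distinct size classes. Confirm the key double using an independent channel allele.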